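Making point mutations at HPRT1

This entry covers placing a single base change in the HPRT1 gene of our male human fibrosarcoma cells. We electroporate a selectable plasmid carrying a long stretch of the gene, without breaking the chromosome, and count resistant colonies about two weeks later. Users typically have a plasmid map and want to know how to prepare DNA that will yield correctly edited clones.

1. Position an I-SceI site inside the homology, about 1 kb from the mutation. Changes within a few hundred bases are usually lost, although the ideal distance is uncertain.

2. Keep the donor circular. Prior digestion supplies recombinogenic ends, but it can lower colony yield to about a third and leave no targeted clones.

3. Combine 10 micrograms of donor with about 13 micrograms of nuclear-localized I-SceI expression plasmid per 0.8 mL electroporation. The ends then appear only after delivery.

4. Pilot this beside digested donor and nuclease-free circular donor, balancing DNA with empty vector. The evidence is narrow, and DNA quantity could explain some of the benefit.

5. Seed several densities under selection and about 500 cells without it. To keep survival from distorting your comparison, calculate integration as resistant colonies / (cells plated × plating efficiency).

6. Confirm both junctions, loss of the unmodified PCR product and the mutation's sequence, because nearly all integrations are random.

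7. Counterselect for backbone loss and resequence, because resolving the duplication can remove the mutation.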